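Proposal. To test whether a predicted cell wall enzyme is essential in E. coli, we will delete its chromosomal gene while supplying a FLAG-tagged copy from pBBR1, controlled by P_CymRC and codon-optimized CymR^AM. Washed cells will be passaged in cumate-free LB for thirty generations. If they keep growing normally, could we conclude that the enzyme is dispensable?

Review. The argument equates withdrawing an inducer with removing a protein, and relies on an unusually responsive regulator to make that true. Such regulators can have a weaker off state, and a small supply of a catalyst may meet a cell's whole need.

Passaging will dilute the old enzyme, but CymR^AM will let new enzyme be made. An essential gene could therefore be scored as dispensable, so the conclusion would not follow.

On pBBR1, the evolved residues Gly110 and Val171 raise basal expression and compress the cumate response. Change both back, to serine and alanine, while retaining P_CymRC and the codon-optimized gene. This is the tightest plasmid version tested, although it can still yield activity when a western blot is blank. If growth persists, integrate the reverted cassette in single copy and retest, and claim dispensability only if cells survive with no copy at all.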